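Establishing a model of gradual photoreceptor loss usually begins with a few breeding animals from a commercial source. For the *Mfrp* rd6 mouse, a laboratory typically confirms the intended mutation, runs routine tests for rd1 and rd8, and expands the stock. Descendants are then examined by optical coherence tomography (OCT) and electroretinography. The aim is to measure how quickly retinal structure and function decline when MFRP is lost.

Those measurements reflect MFRP loss only if no second mutation is driving the disease. Purchased rd6 stock may also contain *Pde6b* rd10, an exon 13 allele invisible to the exon 7 assay for rd1. Heterozygotes show no detachment, but on average a quarter of the offspring of two heterozygotes are homozygous. In these mice the outer nuclear layer is undetectable at six weeks, an age when rd6 alone leaves it present.

The chief safeguard is to add rd10 to the founder panel before mating. Exon 13 is amplified by itself and Sanger sequenced at c.1678C>T. A coding-strand C denotes wild-type, mixed C and T a heterozygote, and T a homozygote. Breeding is restricted to rd6 homozygotes free of rd1, rd8 and rd10. DNA is archived, and subsequent imports are screened identically.

Imaging guards against alleles outside the panel. Early litters undergo OCT at four and six weeks, and later generations are also monitored. Severe thinning or detachment in a subset calls for genetic investigation.

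The prevalence of this contaminant is unknown, since the evidence rests on one colony. Each laboratory should test its own founders.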